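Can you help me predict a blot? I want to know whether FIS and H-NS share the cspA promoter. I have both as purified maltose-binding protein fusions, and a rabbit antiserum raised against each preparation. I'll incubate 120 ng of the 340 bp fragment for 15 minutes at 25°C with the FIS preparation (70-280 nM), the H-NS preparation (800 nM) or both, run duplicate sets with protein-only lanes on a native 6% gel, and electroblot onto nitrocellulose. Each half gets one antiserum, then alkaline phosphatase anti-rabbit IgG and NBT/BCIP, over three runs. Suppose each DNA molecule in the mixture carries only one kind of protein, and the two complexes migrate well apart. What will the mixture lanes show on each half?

Both antisera were raised against maltose-binding protein (MBP) fusions, so both should contain antibodies to MBP. At about 42 kDa, it is much larger than FIS or H-NS and is readily immunogenic, so each serum will recognise both preparations.

Expect the mixture lanes to show both complexes on both halves, perhaps at different intensities, even though no DNA molecule carries both proteins. That could easily be misread as co-occupancy. Your protein-only lanes should expose the cross-reaction, provided that the free fusions enter the gel.

Pre-absorb both sera with excess MBP, or cleave and remove the tags, and confirm that each serum ignores the other protein. Each half should then show only its own complex.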